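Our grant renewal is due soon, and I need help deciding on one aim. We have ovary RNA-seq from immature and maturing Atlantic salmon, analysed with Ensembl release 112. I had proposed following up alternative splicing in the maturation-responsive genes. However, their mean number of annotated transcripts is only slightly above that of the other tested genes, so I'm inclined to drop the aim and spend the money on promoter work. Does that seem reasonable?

Don't drop it on those means. That annotation lists at most ten transcripts per gene, apparently a technical limit, although this is unproven. If ten really stands for "ten or more", an isoform-rich set loses the most and can look ordinary.

1. Verify the cutoff by tabulating transcript counts over the whole unfiltered annotation.
2. Compare the share of genes at ten in your responsive set and among the other tested genes. An excess in yours would suggest that the means conceal part of the difference.
3. Recalculate both means without those genes. This describes the genes below ten and does not recover what is missing.
4. Run an expression-stratified permutation Wilcoxon test with them excluded, then with them tied highest.

If the shares are similar and both comparisons show little difference, the annotation offers the aim little support. If the tests disagree, or your set is crowded at ten, check those genes against long reads or an independent annotation before deciding. Also test transcript usage in your own reads, with those genes included, because annotated counts cannot establish what the ovary splices.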